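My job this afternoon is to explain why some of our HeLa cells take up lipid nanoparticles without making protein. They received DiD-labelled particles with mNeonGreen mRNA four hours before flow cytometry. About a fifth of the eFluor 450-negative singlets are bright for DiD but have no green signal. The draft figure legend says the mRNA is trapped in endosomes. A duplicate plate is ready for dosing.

Approving that legend could mislabel dying cells as escape failures. Particle-damaged cells retain their uptake signal while barely expressing, and eFluor 450 can miss around half. I will back-gate the non-green, DiD-bright events onto scatter alongside untreated cells. Then I will dose the duplicate and stain it unfixed at four hours with propidium iodide and Annexin V in calcium-containing buffer. Stain-positive cells with low forward scatter get reported separately as damaged. Trapping or delay remains a candidate for stain-negative cells in the main cloud.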